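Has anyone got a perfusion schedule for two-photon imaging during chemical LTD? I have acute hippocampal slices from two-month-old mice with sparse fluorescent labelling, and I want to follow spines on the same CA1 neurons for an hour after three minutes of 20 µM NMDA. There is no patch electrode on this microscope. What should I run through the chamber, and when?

Most people simply return to ACSF, but NMDA clears slowly and can leave some neurons irreversibly depolarized. You could then mistake injury for spine plasticity.

Follow the NMDA immediately with five minutes of 100 µM APV from a primed, delay-matched line, then resume ACSF. Include 1.3 mM Mg²⁺ and 1 mM ascorbate throughout. Blocking the receptors at this point ends the stimulus while still allowing LTD. Image APV-only controls too.

Support for the protection is qualitative, so try your schedule on a patch rig and check that cells repolarize.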